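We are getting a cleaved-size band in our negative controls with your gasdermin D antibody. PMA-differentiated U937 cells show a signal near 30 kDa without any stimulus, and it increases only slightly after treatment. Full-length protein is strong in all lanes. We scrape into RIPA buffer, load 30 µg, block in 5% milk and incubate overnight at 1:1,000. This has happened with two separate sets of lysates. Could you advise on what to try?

The likeliest explanation is background cleavage, either in culture or during lysis, although a nonspecific band is also possible.

Start with lysis, because U937 cells contain serine proteases that can cut gasdermin D in RIPA. Lyse one unstimulated well directly in hot SDS sample buffer and compare it with your usual preparation. If the band disappears, switch to direct lysis, or keep RIPA ice-cold with fresh inhibitors including AEBSF.

PMA can also cause basal inflammasome activation. On the same gel, include undifferentiated cells and cells given 20 µM VX-765 during differentiation. If the inhibitor reduces the band, try 10 to 20 ng/ml PMA for 24 to 48 hours, followed by a day or two of rest.

If the band survives both tests, check knockout or knockdown lysate. Persistence when full-length protein is lost means it is nonspecific, and a secondary-only blot will show which antibody is responsible. An antibody specific for cleavage at Asp275 is then the best fallback.

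Include LPS-primed cells given 10 µM nigericin for an hour as a positive control, and collect floating cells and medium, since losing these could explain the small increase. Run this control beside your samples on a 12% gel with a short exposure, because even a genuine gasdermin D band near 30 kDa need not be the pore-forming fragment. If two bands resolve, quantify only the one aligned with the nigericin-induced band. If your background band proves nonspecific, please send us the lot number and uncropped blot.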